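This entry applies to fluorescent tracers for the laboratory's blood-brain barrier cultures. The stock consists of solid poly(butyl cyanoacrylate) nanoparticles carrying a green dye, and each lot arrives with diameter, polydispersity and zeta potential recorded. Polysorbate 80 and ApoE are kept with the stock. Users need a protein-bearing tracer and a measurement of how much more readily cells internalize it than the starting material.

1. Confirm the carrier on the lot sheet. Electrostatic siRNA polyplexes can lose their uptake after polysorbate treatment while still passing size and charge checks, so they receive ApoE directly. This stock has a solid polymer core, and the standard precoat applies.
2. Stir the particles with 1% polysorbate 80 for 30 minutes, because the surfactant layer promotes ApoE adsorption.
3. Pellet and resuspend them in buffer, since excess surfactant can harm cells.
4. Incubate with ApoE for an hour to allow adsorption. Reserve one portion without protein so that the surfactant's contribution can be measured.
5. Wash the particles and examine an aliquot by SDS-PAGE with an ApoE reference lane. Washing prevents free protein from being mistaken for coating.
6. Measure the diameter again, because aggregates settle onto cells and distort the dose.
7. Expose cultures to equal amounts of stock, precoated and ApoE-bearing particles. Add trypan blue before cytometry to suppress external fluorescence, then report each signal relative to stock after subtracting cell background.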